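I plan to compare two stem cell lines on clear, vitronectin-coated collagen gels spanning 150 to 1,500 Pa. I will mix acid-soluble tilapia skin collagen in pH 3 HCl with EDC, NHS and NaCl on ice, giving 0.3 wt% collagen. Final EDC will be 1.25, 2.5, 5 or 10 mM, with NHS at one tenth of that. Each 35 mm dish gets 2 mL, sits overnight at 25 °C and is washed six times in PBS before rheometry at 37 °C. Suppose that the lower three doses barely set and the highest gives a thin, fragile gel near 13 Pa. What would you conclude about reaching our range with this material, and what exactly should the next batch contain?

A best value of 13 Pa is about twelvefold below the lower target (150/13 ≈ 12), which might suggest that 0.3% tilapia collagen is inadequate. However, a series that first sets at its highest dose has located the gel threshold, where stiffness can rise steeply. It has shown no plateau.

Could EDC already be saturating? Collagen at 3 g/L and roughly 100 g per mole of residues gives 3/100 = 0.03 M residues. About 12% carry carboxyls, or 30 × 0.12 = 3.6 mM, so 10 mM EDC is nominally in excess. Near pH 3, though, almost all amines are protonated and much of the EDC is lost to hydrolysis. Only a small fraction should produce crosslinks, leaving room for much higher doses.

Could there be too little protein? Collagen networks at this concentration can reach hundreds of pascals, and this one is barely connected, so concentration is not yet the demonstrated limit. Raising the pH would improve coupling, but would also encourage fibrils and cloudiness.

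Could the gel have melted during rheometry? Tilapia collagen denatures near or somewhat below 37 °C, so heat may have lowered the reading. It cannot explain poor setting at 25 °C, however, and more crosslinking should also stabilize the helices.

The most likely reading is too little crosslinker, with the range still open. The next batch should contain 0.3 wt% collagen in pH 3 HCl with unchanged NaCl, and EDC at 10, 20, 40, 60, 80 and 100 mM, paired with NHS at 1, 2, 4, 6, 8 and 10 mM. Keep the volume, cure, washes and rheometry the same. Add freshly dissolved EDC last on ice and cast promptly, since the highest doses may set quickly.

Clear gels above 150 Pa are likely within this series. Reaching 1,500 Pa is plausible but less certain, and only a plateau below it would justify adding more collagen.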